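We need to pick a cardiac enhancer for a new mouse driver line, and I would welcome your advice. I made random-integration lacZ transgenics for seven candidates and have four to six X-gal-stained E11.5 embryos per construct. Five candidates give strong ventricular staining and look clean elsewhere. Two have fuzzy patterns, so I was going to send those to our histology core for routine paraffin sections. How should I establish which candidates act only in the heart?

The customary approach is to trust clean embryos and section the fuzzy ones, but a clean-looking embryo can still carry liver activity. The likely reason is that the liver is dark with blood and immediately under the heart, where its stain is missed or misassigned. With only seven candidates, section them all.

Speak to the core first, because routine processing uses xylene, which can dissolve X-gal product and leave a false negative. Ask them to move the embryos from 70% ethanol through 80%, 95% and three changes of 100%, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, for 20 minutes each. Have them avoid xylene in dewaxing and mounting too.

Take 5 µm sections containing heart and liver. View some without counterstain and their neighbours with haematoxylin and eosin, alongside a nontransgenic control. Make sure the ventricles are still blue before trusting a blank liver. Accept liver staining when it is intracellular on at least two sections, erythroblasts included, and require three independent embryos to agree. A liver-positive candidate remains a cardiac enhancer, but it fails your specificity requirement.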